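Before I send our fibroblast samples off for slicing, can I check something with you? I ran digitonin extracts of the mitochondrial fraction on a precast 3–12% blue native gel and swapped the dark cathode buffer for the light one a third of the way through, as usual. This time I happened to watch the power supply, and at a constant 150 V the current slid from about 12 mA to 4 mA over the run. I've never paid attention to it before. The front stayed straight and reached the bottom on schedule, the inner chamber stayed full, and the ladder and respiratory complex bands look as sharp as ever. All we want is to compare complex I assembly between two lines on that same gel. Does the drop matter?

No, that drop is normal, so go ahead and send them. At constant voltage, the current falls as the fast-moving ions originally in the gel are replaced by slower ones from the running buffer, which raises the resistance. Going from 12 mA to 4 mA is typical for a precast blue native minigel. Your straight front and sharp bands show that it ran properly, and both lines experienced the same conditions anyway.

A few things will help with the slicing and comparison:

- Scan the gel beside a ruler, and mark the lane identities and boundaries on the image you send.
- Ask for identical slice positions in both lanes, starting at the bottom of the wells, because most complex I in digitonin runs in supercomplexes.
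- Have the whole lane cut, so that you capture the small assembly intermediates as well as the mature enzyme.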